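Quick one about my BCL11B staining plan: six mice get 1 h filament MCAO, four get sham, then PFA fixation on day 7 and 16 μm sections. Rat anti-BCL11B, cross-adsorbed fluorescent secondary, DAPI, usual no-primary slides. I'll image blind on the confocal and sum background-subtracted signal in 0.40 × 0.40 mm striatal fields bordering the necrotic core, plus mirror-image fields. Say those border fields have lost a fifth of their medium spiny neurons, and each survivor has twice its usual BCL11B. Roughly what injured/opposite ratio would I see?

A surviving medium spiny neuron in your border field endures an hour of poor perfusion, then reperfusion and a week of inflammation. By your assumption it reaches day 7 with twice its usual nuclear BCL11B. The few minutes between anaesthesia and fixation are too short for much of that protein to turn over, so promptly delivered PFA should capture the state you care about. Four fifths of the neurons, each twice as bright, give 0.8 × 2 = 1.6.

That neuron has also acquired new neighbours. Infiltrating T cells express BCL11B, and a summed signal would count them. However, a field of your size holds very roughly 200 medium spiny neurons, all strongly positive. Even ten T cells, each as bright as a normal neuron, would add only 0.05 to the ratio, and you would need about forty to reach 1.8. That could happen in a perivascular cuff or the core, but is unlikely across border fields retaining most of their neurons. The far more numerous microglia, macrophages and astrocytes contribute little BCL11B.

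The neuron may also have been pushed away from its neighbours by oedema or drawn closer by scarring, changing the number per field. By day 7 the swelling has largely subsided and major atrophy is still to come, so I would expect only a modest shift in this mostly preserved tissue.

You should see an injured/opposite ratio of about 1.6, with shams near 1.0. Use identical settings on both sides, chosen so that the brightest injured-side nuclei do not saturate.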